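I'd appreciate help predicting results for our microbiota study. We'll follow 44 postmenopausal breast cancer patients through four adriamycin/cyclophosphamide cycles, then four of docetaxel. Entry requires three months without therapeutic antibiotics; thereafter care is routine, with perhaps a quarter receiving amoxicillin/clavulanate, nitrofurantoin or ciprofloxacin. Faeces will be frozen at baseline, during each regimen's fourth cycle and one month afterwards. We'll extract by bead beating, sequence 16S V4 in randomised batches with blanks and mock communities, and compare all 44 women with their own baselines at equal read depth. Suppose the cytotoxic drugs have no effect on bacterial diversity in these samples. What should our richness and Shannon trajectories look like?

The diversity being measured starts in the colon, where inactive chemotherapy would leave it fluctuating around baseline. However, the entry rule makes only the baseline antibiotic-free. Afterwards, about eleven women receive antibiotics. Amoxicillin/clavulanate and ciprofloxacin can deplete gut taxa for weeks to months, whereas nitrofurantoin is largely absorbed and excreted in urine, with much less effect. Comparing each woman with herself retains these losses.

From stool to DNA to reads, freezing, incomplete lysis and primer mismatches leave some organisms underrepresented. These losses should be similar across visits, and randomised batches keep them from creating a trend. Equal read depth then leaves rare taxa behind, so organisms suppressed by antibiotics can disappear from the richness count without being eradicated. Blanks and mock communities will look normal because the change occurred in the patient.

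The final average dilutes the effect. If exposed women lose roughly 10–30% of their richness and 0.2–0.5 Shannon units, the cohort means fall by about 3–8% and 0.05–0.13 units. Recovery between courses and sampling, or frequent use of nitrofurantoin, would reduce this. Statistical significance is uncertain, but the shift could resemble a modest chemotherapy effect.

The likeliest trajectories therefore dip modestly below baseline, probably more clearly for richness, as antibiotic exposure accumulates, with recovery possibly incomplete one month afterwards. Unexposed women should remain approximately flat. Antibiotic names and dates should be recorded, exposure modelled as varying over time, and the analysis repeated without post-antibiotic samples. A decline across all 44 women would not by itself implicate the cytotoxic drugs.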